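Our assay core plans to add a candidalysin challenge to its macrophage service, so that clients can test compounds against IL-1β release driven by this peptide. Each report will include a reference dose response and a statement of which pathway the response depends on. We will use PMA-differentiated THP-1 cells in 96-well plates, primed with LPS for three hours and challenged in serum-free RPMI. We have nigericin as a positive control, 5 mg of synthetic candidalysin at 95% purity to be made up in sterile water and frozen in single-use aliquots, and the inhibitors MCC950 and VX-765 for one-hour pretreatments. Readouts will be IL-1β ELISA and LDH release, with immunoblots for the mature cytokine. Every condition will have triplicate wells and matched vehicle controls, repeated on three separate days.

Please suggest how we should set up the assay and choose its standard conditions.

The step I would look at hardest is making up the peptide in water. Candidalysin is hydrophobic and prone to self-association, so an aqueous stock may be partly a suspension, whatever its chemical purity. Nigericin arrives dissolved and the vehicle contains no solids, leaving the peptide wells as the only ones that might receive particles. Macrophages can engulf particles and activate NLRP3 through lysosomal damage, whereas dissolved peptide may mainly permeabilise the plasma membrane. Both the potency and the pathway reported to clients could therefore depend on how well the stock dissolved, although results on this differ between laboratories. I cannot say how much will aggregate, but MCC950 and VX-765 would block a particle response convincingly, and identical frozen aliquots would reproduce it on all three days.

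Other concerns seem better covered. Lysis can spill pro-IL-1β that registers in the ELISA, but the immunoblots will distinguish it from mature cytokine. Trace endotoxin should matter little after deliberate LPS priming, and serum binding is avoided by the challenge medium. LDH release that persists under MCC950 would be unsurprising for a lytic peptide, provided the inhibitor suppresses the nigericin response.

Before committing the whole 5 mg to water, I would run one qualification using small portions made up in water and in DMSO, with final DMSO equalised at 0.5% or less. Compare these with the supernatant of the water stock after a hard spin, over roughly 1 to 50 µM for three hours, with each inhibitor present through the challenge. Loss of activity on spinning, or different inhibitor sensitivity between solvents, would implicate the peptide's physical state. If all three agree, keep water. Otherwise, adopt the DMSO stock, provided it stays clear on dilution, and state the pathway for that preparation only. Screen at a dose giving about 70 to 80% of maximal mature IL-1β release.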